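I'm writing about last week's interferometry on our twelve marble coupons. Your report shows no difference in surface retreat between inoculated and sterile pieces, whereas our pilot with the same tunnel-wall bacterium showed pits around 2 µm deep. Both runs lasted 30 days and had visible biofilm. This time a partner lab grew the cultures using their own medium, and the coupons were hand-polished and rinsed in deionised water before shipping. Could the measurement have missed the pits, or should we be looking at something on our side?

The change of medium is the likeliest explanation. Pits 2 µm deep are well within the range of interferometry, although they could be hidden or averaged out. We would check these possibilities in order:

1. The partner's medium may have suppressed etching. Strong buffering, high phosphate, little sugar or a peptone-rich base can all give healthy biofilm without dissolution. Compare the recipes and any final pH readings, then grow the strain in both media with marble chips for a week, measuring pH and dissolved calcium against sterile controls. If only the pilot medium works, return to it.

2. Biofilm or mineral deposits may be covering the pits. A water rinse seldom removes biofilm, and the instrument can read its surface instead of the stone. Keep one inoculated coupon untouched, clean another and a sterile control with dilute hypochlorite, and have both rescanned. SEM with elemental analysis would reveal a phosphate crust.

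3. Polishing may have removed or obscured them. If it was done after incubation, this becomes the leading explanation, because hand-polishing easily removes 2 µm, and the run would need repeating. If it was done beforehand, check whether the sterile coupons have scratches or waviness of similar depth.

4. The measurement may have missed localised attack. Sparse pits barely change mean retreat, can fall outside the scanned fields, and may appear as missing pixels if steep-sided. Ask us to review the raw maps for pit depths and dropouts, and send a pitted pilot coupon if you have one, as that is the quickest direct test of our method.

For a repeat, run both media with at least three inoculated and three sterile coupons each, using the pilot's frozen stock. Polish and scan before inoculation, and mask a reference strip. Rinse with calcite-saturated water, since deionised water can itself etch marble slightly.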